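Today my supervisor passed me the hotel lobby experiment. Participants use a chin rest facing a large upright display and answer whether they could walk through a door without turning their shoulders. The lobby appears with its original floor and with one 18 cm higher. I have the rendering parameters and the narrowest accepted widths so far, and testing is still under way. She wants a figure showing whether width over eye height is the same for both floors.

I cannot simply take 18 cm off the camera height. Apparent eye level may sit away from the vanishing point and creep upward with the floor.

I need everyone, back on the chin rest, to mark their eye level in each lobby with eight line adjustments, half from above and half from below. The mean's screen height above that lobby's threshold, times simulated door distance over display distance, gives my denominator.

I will plot this ratio and the geometric one with within-person confidence intervals, since the case for subjective scaling is still tentative.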